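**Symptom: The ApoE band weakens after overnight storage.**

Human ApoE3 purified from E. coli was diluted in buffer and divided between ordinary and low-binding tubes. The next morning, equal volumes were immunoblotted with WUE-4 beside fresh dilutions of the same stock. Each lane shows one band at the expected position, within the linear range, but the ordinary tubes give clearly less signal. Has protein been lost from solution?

Yes, that is the appropriate reading. WUE-4 intensity can misrepresent amount when samples differ in sialylation, as ApoE from mammalian medium and lysate can. Such samples need neuraminidase and mock digests before comparison. This protein was made in E. coli, however, where ordinary expression strains do not sialylate it, and storage in buffer cannot add sialic acid. Samples and standards are equally detectable, so digestion would contribute nothing.

**Action:** Use ordinary densitometry.

1. Subtract local background from each band and fit a curve to the fresh standards.
2. Convert the stored samples' signals to concentrations.
3. Calculate recovery as the concentration after storage divided by the starting concentration, and average it across replicate tubes of each type.
4. Repeat with the lane order changed to exclude uneven transfer.

Adsorption to plastic is the likely cause, because the loss depends on the tube. To confirm it, rinse an emptied tube with hot SDS sample buffer and blot the rinse. In future, store the protein concentrated and dilute it into low-binding tubes shortly before use.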